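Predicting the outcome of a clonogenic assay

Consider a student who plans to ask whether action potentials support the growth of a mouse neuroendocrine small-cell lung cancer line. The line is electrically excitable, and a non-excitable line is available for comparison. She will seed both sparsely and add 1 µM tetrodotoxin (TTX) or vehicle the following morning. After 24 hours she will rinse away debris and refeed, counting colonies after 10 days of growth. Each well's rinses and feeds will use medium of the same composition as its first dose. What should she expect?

Begin by tracing what the cells are bathed in from the first dose to the final count. Here every rinse and feed of a treated well contains 1 µM TTX, so the block is never lifted and the assay can be read in the ordinary way.

A rinse after one day causes trouble when it takes the drug away. In excitable mouse small-cell lung cancer cells, 24 hours of TTX followed by drug-free growth can increase colony formation, reversing the apparent answer. Such plates measure what follows inhibition. This student's rinse removes only debris, and her procedure needs no alteration.

1. Seed equal numbers of viable cells in replicate treated and control wells for each line.
2. Add TTX or vehicle the next morning.
3. Rinse and refeed 24 hours later with the matching medium, and use that medium for all later feeds.
4. After 10 days, fix and stain the wells, and count colonies using one size threshold throughout.
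5. For each line, divide the mean count in TTX by the mean count in vehicle. Repeat with independent cultures to see how much this ratio varies.

She should expect a ratio below one for the excitable line, because continuous block suppresses colonies in cells of this kind. The size of the drop has to be measured for her own line. The non-excitable line should give a ratio near one. She should also allow the full growth period, since a viability measurement at three days misses suppression that colony counts detect.

If neither line responds, her next task is to confirm that the excitable cells fire under her culture conditions and that her TTX stops them. Otherwise, she should run the assay as planned and take a reduction confined to the excitable line as evidence that firing supports its growth.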